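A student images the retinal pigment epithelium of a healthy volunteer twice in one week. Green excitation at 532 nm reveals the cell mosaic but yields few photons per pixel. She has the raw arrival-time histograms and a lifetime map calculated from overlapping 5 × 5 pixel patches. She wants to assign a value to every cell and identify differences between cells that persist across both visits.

**How should she obtain cell lifetimes, and will they match her map?**

She should sum raw histograms within complete cells, omit one-pixel edges, and fit two exponentials by maximum likelihood wherever there are at least 300 photons. The amplitude-weighted means will probably exceed her mapped values. Patches may undersample the slow tail, and averaging their fitted lifetimes would preserve any such bias.

**Can she apply a standard correction between the two analyses?**

She cannot, because the gap can depend on photon count and estimator, and findings vary among laboratories. She should measure paired differences in her own images, even if both fits have reduced χ² near one. Thinning cell histograms to patch-level counts tests the unconfirmed photon explanation, which predicts shorter lifetimes. Refitting with a Bayesian method tests the estimator's influence.

**Which quantities should she use to distinguish cells?**

She should use the phasor coordinates g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where h(t) is the cell's histogram and ω is 2π times the repetition rate. These repeat well, whereas mean lifetime repeats moderately and individual components poorly.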